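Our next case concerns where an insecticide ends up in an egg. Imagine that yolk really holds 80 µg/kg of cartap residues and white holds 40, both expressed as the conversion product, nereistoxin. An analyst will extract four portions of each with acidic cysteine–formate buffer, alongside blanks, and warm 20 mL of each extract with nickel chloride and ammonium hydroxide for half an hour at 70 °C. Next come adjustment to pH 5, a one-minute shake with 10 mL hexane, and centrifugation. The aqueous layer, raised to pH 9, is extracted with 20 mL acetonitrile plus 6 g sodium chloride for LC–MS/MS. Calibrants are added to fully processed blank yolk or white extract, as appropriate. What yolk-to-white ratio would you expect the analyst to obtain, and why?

If I imagine this analysis giving the wrong ratio despite clean blanks and good calibration lines, I have to look upstream of where the calibrants enter. Adding them to processed yolk or white extract corrects for each matrix's effect on ionisation, but cannot reveal losses during extraction, conversion or partitioning. Equal proportional losses cancel, so I need something that treats yolk differently. Erasing the twofold difference would require yolk recovery to be half that of white, and even a ratio of 1.5 needs a 25% relative shortfall.

My first suspect is yolk fat carrying nereistoxin into the discarded hexane. However, the wash is at pH 5, roughly two units or more below the amine's pKa, so only around one percent or less is neutral. The free base is only modestly lipophilic, and the hexane volume is about half the aqueous volume. Adding a little yolk fat to that layer should still leave losses at roughly a few percent. An emulsion could trap some liquid, but centrifugation should limit that. At pH 9, with most fat already gone, the amine becomes largely neutral and should salt out into acetonitrile similarly from both extracts.

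I also wonder whether yolk could retain cartap or hinder its conversion, perhaps because its phosphoproteins bind nickel. But cartap and nereistoxin are water-soluble cations in the acidic buffer, which favours their extraction from either material. Cartap also hydrolyses readily in warm alkali, and both extracts receive the same reagents in vast excess over the trace residue. I see no good reason for half an hour at 70 °C to leave a large yolk-specific shortfall.

I would expect a yolk-to-white ratio of about 2:1, with results near or slightly below 80 and 40 µg/kg. The pH switching should keep recoveries similar, and the separate matrix-matched curves account for the different ionisation responses.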